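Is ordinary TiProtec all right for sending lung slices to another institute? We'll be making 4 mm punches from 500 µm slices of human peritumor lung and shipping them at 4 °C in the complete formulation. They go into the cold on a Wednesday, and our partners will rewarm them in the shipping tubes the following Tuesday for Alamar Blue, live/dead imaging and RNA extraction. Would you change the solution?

The usual approach is complete TiProtec, and its flaw shows up in long storage. After three to four weeks in the cold and rewarming in the same solution, its iron chelators lower the Alamar Blue activity of human lung slices, and live/dead images can fail to show it. That is when you would omit deferoxamine and LK 614.

Wednesday to Tuesday is six days, comfortably inside the two weeks for which complete TiProtec is the default. The late penalty doesn't come into it. Over a period like yours, the chelators also keep gene expression during storage closer to that of fresh tissue, which is useful when your partners want RNA.

So I wouldn't change anything. Give the punches their normal overnight rest and baseline reading, then pack each in 500 µL of complete TiProtec with 1% penicillin/streptomycin and ship at 4 °C. On Tuesday, have your partners warm the tubes for 3 h at 37 °C and carry on with their three readouts.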